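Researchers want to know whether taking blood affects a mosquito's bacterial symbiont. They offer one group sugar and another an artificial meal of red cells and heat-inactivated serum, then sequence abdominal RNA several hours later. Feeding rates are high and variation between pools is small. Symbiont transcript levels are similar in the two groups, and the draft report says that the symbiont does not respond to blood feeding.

Question 1. Does the experiment support that sentence?

No. It supports "no detectable change after a meal containing heat-inactivated serum." Heating is a treatment that disables components normally active in the midgut. It can shift hundreds of host genes and abolish a rise in symbiont transcripts. Consistent replicates cannot reveal this, because every fed pool received the same altered meal.

Question 2. What should the researchers do next?

They should divide each donor's serum, heat one half at 56°C for 30 minutes, and leave the other unheated. Each is mixed 1:1 with the same washed cells and fed in parallel with sugar. At least four pools of five abdomens per group, taken at six hours, make a reasonable start.

Question 3. How should they read the results?

Unheated versus sugar approximates natural feeding, unheated versus heated isolates heating, and heated versus sugar describes the processed meal. Each needs a confidence interval. Evidence beyond Wolbachia in Aedes albopictus is thin, and some microbes respond to either meal, so these contrasts must settle the matter for their system.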